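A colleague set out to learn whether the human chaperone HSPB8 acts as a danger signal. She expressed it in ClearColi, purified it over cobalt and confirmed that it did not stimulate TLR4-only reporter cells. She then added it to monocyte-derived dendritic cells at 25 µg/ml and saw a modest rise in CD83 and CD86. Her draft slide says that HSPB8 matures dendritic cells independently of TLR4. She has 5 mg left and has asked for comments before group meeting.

Protein from lipid IVA strains can be inactive on TLR4 and still contain enough bacterial material to raise CD83 and CD86. A modest rise is just what such material could produce, so the slide's conclusion is premature. Lipoproteins that signal through TLR2 are the main suspects, although their identity is unproven. Longer column washes are unlikely to solve the problem, whereas polymyxin B resin can cut the activity substantially.

She should dialyze the remaining stock into pH 7.4 phosphate buffer containing 150 mM NaCl, adjust it to 1 mg/ml and put aside an untreated reference. Each milligram needs 200 µl of resin that has had two washes in endotoxin-free PBS. Once a small portion has shown acceptable stability and yield, she can tumble the rest with resin for 8 hours at room temperature. She should then separate the beads, pass the protein through a sterile filter, determine its new concentration and freeze it in portions.

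The cells used to judge the treatment are just as important. She needs THP-1 NF-κB reporters engineered with additional TLR4, MD2 and CD14. A good lipopeptide response does not qualify the ordinary reporter line, which may react only faintly to these preparations, probably for want of CD14.

Each well should hold 50,000 cells in 100 µl for 24 hours before fluorescence is measured in the viable population. Buffer, ultrapure LPS and synthetic lipopeptide serve as controls. Treated and reference protein must be diluted to the same concentrations on either side of 25 µg/ml, since equal volumes would confuse loss with purification. The goal is a buffer-level signal at her dose. Persistent activity calls for fresh resin or a mammalian host.

Experience with this procedure is narrow, and a quiet reporter does not guarantee quiet dendritic cells. Her claim should wait until mammalian-expressed HSPB8 reproduces the maturation, or treated HSPB8 outperforms an empty-vector preparation processed the same way.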